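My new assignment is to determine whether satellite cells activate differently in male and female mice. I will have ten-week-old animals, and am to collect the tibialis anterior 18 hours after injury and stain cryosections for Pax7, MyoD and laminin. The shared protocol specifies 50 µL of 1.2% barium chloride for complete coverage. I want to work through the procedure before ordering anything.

The volume is the thing I have to change. At 18 hours in this muscle, 50 µL leaves far fewer detectable satellite cells than 10 µL. I would be comparing the sexes using a heavily depleted population. Our protocol's success in regeneration work is no reassurance, because proliferation is similar with both volumes by day four.

The missing cells have probably died, though Pax7 staining would also overlook living cells that lost the marker. I cannot say whether the extra fluid or the fivefold barium dose is to blame. Going down to 10 µL lowers both and keeps more cells, so I can proceed without resolving that.

1. I will prepare 1.2% barium chloride in sterile demineralised water and inject 10 µL per muscle under anaesthesia. Because the loss varies with operator and delivery, I will do all the injections myself in the same way.

2. I will include uninjured controls of each sex. Even 10 µL removes about half the detectable cells, and I need a baseline for each group.

3. I will collect at 18 hours and cut sections at several levels, since such a small injection can miss parts of the muscle. Moving collection to day two would not guarantee escape from the depletion.

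4. I will outline damaged and spared regions and score them separately. Cells in spared tissue raise the count but may not be activated, so pooling could turn a difference in coverage into an apparent sex difference.

5. If coverage is poor, I will work on needle placement before considering more volume.

6. I will report absolute Pax7-positive counts and counts per fibre beside the MyoD-positive percentage, stating that activation refers to the remaining cells.

I am writing 10 µL into the protocol, with damaged regions as the basis for comparing males and females.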